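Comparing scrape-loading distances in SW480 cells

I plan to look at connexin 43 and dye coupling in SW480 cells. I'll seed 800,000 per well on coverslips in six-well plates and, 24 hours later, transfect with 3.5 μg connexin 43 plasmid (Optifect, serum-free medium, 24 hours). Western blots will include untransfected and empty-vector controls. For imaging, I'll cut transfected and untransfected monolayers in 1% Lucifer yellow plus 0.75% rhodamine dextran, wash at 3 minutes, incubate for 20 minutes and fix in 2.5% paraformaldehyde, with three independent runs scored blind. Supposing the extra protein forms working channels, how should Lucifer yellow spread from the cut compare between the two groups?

Lucifer yellow should spread farther from the cut in the connexin 43-transfected monolayers, reaching several rows of cells, while in untransfected cells it should stay at or near the wounded edge.

Both dyes enter cells damaged by the cut. Rhodamine dextran is too large to cross gap junctions, so it marks the cells loaded directly in each group. Lucifer yellow, at about 450 Da, passes readily through connexin 43 channels into intact neighbours. SW480 cells are normally poorly coupled, so extra working channels should increase the number of cells containing Lucifer yellow without dextran.

Transient transfection will reach only some of the cells, and efficient transfer needs connexin on both sides of a contact. Could that hide the effect? It would take expressing cells so sparse that they rarely touch. In a dense monolayer with ordinary transfection efficiency, many will be adjacent, so you should get an uneven dye front with a greater average spread. Measure the distance Lucifer yellow extends beyond the dextran-labelled cells, averaged along each cut.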